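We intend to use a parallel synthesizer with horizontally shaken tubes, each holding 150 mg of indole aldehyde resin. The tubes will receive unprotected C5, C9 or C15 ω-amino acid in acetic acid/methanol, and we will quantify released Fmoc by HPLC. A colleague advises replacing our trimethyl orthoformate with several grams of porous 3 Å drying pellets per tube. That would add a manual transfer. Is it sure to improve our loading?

Yes. Those pellets are molecular sieves, and their advantage is established for C4–C16 ω-amino acids on this resin at this scale. With orthoformate you would give up roughly two thirds of the loading, although the exact gain can vary with chain length.

To see what the procedure needs, work backward from the detector. The calibrated peak gives the amount of Fmoc released, and each Fmoc marks an anchored amine. Therefore:

Loading = (mmol of Fmoc released per gram of dry sample) − (the same quantity for unloaded resin).

Each anchored amine comes from reduction of an imine. That imine forms from resin aldehyde and dissolved amino acid, with water as the by-product. You therefore need a solvent for the amino acid, plenty of amine and a drying agent. Neither the synthesizer nor the detector changes those needs.

Dichloromethane and THF dissolve these compounds poorly, whereas 3:2 acetic acid/methanol works despite protonating amines. A twentyfold excess supplies the amine. The drying agent is where deduction misleads, because the vulnerability of sieves to acid points toward orthoformate. Sieves nevertheless do better, for reasons that remain unidentified.

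Charge each tube with resin (150 mg, 0.122 mmol), 3 Å sieves (5 g) and anhydrous methanol (5 mL). Add the amino acid (2.43 mmol), completely dissolved in glacial acetic acid (7.5 mL). Run 18 hours of horizontal shaking at 37 °C.

Next, decant each suspension and pass its supernatant back over the sieves to collect the remaining beads. With the receiving tubes vented in a fume hood, add NaBH3CN (229 mg) in anhydrous methanol (2.5 mL) and stir for 18 hours at room temperature. Expect hydrogen and possibly HCN, and send all liquids to cyanide waste.

Because sample mass is the denominator, wash away all sieve dust with methanol. Then Fmoc-protect, wash, dry, weigh and release the Fmoc for HPLC. Accept the extra transfer and run all three chain lengths with sieves.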